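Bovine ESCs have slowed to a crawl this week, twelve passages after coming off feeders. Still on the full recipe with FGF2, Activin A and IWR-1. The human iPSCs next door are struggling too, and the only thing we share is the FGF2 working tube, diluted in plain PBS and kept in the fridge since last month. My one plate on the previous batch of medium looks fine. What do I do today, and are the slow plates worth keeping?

Replace the FGF2 and remake the medium today. Dilute FGF2 without carrier sticks to plastic and loses activity over weeks in the fridge. Use a fresh vial at your usual concentration, typically 20 ng/mL, and tell your neighbors. Freeze single-use aliquots with 0.1% BSA, keeping thawed ones no more than a week.

Keep the slow plates and feed daily. They should pick up in two or three days, so delay splitting unless they are crowded. Meanwhile, expand the healthy plate and freeze some as insurance.

Check OCT4 and SOX2 after a recovery passage, and replace any plates that stay slow or differentiate from the healthy one or frozen stock. If fresh FGF2 helps neither line, test for mycoplasma.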